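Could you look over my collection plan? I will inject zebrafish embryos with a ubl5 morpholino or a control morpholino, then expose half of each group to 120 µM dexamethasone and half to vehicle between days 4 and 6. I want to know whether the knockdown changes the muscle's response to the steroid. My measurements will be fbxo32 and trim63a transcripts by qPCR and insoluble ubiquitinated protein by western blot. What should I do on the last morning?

Collect straight from the treatment dishes. An extra step is useful when susceptibility is being compared by phalloidin staining, since treated fibers look intact and an hour at 39 °C can expose detachment. Your measurements are atrophy transcripts and insoluble ubiquitinated protein, both of which rise with dexamethasone alone. Warming the larvae would confound them.

Hold all four groups at 28.5 °C until harvest, take separate pools for RNA and protein at the same time, and compare each drug group with its own vehicle control. Go ahead with unheated samples.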